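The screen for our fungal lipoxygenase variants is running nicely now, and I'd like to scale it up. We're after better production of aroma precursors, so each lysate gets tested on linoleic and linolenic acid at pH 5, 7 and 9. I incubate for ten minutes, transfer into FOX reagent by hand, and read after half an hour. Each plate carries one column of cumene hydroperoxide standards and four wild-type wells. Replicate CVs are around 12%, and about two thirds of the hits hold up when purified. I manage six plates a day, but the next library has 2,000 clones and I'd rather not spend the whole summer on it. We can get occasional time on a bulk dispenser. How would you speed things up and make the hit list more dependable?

I'd screen everything once under one or two conditions and save the full panel for the best 5 to 10%. This cuts roughly 145 plates to 25 or 50, under two weeks at your present pace.

1. Screen at your process pH with the substrate that matters most, or an equal mixture. Add a second pH if shifted optima are a goal. Your existing data will show which hits this would have missed.
2. Dispense substrate into diluted lysate, then FOX into the same wells, in the same order and at the same pace. Check on one plate that this matches your transfer method. A multichannel works between dispenser bookings.
3. Dilute so wild type reads about a third of the way up the linear range, leaving room for improvements.
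4. Use six scattered wild-type wells, two empty-vector wells and four standards per plate, ranking against the plate median if most clones are active.
5. Regrow hits in triplicate from single colonies and normalise to enzyme level, since expression differences probably explain many false hits.
6. For the full panel, make standards and blanks in each reaction buffer at each pH. Both can change the FOX response despite the reagent's excess acid, so a shared curve can give a false optimum. Rankings within one condition are unaffected.

Freeze lysates ahead for dispenser days, once you've checked that activity survives. Confirm finalists by initial rates at 234 nm and by HPLC, because FOX can't distinguish 9- from 13-hydroperoxides, and that determines your aroma.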